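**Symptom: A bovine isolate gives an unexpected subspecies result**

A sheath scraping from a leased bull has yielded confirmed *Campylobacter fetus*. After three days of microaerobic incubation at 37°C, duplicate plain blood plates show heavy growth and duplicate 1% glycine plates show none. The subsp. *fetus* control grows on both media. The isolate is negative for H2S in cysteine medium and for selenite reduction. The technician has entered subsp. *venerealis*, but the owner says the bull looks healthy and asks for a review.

**Possible fault:** A lone 1% glycine plate misleads when an isolate grows on it and is therefore named subsp. *fetus*. Because *venerealis* strains, including biovar intermedius, may tolerate 1.1%, such an isolate needs testing at several concentrations and must grow above that level to earn the name.

**Check:** This isolate did not grow at 1%, so that fault cannot be involved. Its growth on plain agar shows that the inoculum was viable, and the control shows that the glycine batch supports a tolerant strain. Stronger plates would add nothing for an organism already inhibited by the standard one. The two negative biochemical reactions also fit classical *venerealis*, whereas *fetus* and intermedius would normally be positive in both.

**Action:** Keep the technician's reading. Issue the result as presumptive classical *C. fetus* subsp. *venerealis*, stating that 0 and 1% glycine were tested. Forward the culture for the customary genetic confirmation and follow local notification rules. Explain to the owner that carrier bulls usually show no signs of illness.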